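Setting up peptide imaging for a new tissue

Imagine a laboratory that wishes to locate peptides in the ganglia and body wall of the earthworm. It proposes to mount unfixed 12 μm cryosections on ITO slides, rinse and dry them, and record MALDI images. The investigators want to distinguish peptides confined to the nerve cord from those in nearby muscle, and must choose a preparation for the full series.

The drying method should be chosen by a small test, since rinsed tissue does not always survive evaporation intact. Unfixed planarian sections, for example, crack after rinsing whether dried in a desiccator or with nitrogen. Replacing isopropanol with liquid CO₂ and drying supercritically minimizes their cracking. That observation is purely qualitative, however, and concerns 20 μm gelatin-embedded sections on silicon. It may not carry over to thinner earthworm sections on ITO.

Take adjacent sections from a few worms and rinse them alike. Dry one set conventionally straight away, and another after a longer isopropanol soak. The soak is worth including because solvent stiffening might account for the benefit in planarians. Photograph each section before and after drying, then acquire peptide images.

If either set has an intact nerve cord and body wall and yields good images, use that treatment. If both crack, try further sections in a supercritical dryer. Choose it for the series only when it leaves fewer cracks and the peptide signals remain as strong and as well localized.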